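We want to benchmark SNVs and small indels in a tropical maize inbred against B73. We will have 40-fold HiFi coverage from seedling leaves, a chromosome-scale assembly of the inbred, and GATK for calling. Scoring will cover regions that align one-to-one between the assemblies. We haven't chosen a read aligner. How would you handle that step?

You will be treating mismatches as evidence across an enormous number of observations, so a modest share of misassigned ones can create many false findings. Wildlife surveyors overestimate occupancy in this way, by occasionally placing an animal's call inside a plot when it came from outside.

Your scored regions are the plots. Reads from sequence that B73 lacks can land on related repeats inside them, even at mapping quality 60. The resulting false SNVs exaggerate your line's divergence, and can cost more accuracy than polyploidy would.

Start with minimap2. Although repeat-aware Winnowmap2 equals it in humans, expect lower F1 from it in divergent plants. That ranking rests on few samples and on truth sets that may favour minimap2, so score both, reporting precision and recall too. Then simulate reads from your assembly at about 10-fold and 30-fold coverage. Run the pipeline on all of them, and again on only those with over half their bases originating in one-to-one regions. If misplaced reads are responsible, the filter should restore precision and stop it falling with depth.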